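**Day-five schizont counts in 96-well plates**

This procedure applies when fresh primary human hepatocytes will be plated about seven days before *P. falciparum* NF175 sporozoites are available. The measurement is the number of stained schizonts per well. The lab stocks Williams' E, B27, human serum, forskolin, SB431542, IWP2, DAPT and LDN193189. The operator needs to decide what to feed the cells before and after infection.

1. Leave the five-compound maintenance cocktail out of this assay. It is known for preserving differentiation, and three of its ingredients individually help the parasite, but in these cultures the whole mixture supports both schizont number and size poorly.
2. Prepare serum-free Williams' E with B27 and add either SB431542 (10 µM) or DAPT (5 µM). Each raises counts. Reserve IWP2 (0.5 µM) for assays of size and maturation, because it does not clearly raise numbers.
3. Start treatment one day after plating and renew it daily to keep the cells supplied.
4. Interrupt treatment for the three-hour inoculation, using medium with 10% heat-inactivated human serum. Afterward, restore B27 medium and the additive so that treatment continues while the parasites develop.
5. If a project requires a mixture, run it next to the single additive with the same donor, parasite batch and solvent. Compare size and number per well on day five, because the performance of smaller combinations is not established.
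6. For all routine counts, keep the same single additive across plates so that they are comparable.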